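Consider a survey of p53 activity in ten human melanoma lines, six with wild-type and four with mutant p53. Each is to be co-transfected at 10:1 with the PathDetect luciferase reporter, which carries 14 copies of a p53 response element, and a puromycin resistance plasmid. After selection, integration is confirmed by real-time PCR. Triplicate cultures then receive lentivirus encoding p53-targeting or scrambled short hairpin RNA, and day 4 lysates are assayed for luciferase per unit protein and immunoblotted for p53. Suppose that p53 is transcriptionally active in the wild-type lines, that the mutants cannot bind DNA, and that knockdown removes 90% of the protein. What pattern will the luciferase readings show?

The lines differ in more than p53 status. Each carries its own reporter copy number and integration sites, and dividing by protein corrects for neither. PCR confirms that the reporter is present, but not that it is equally accessible. These differences could shift absolute readings severalfold or more, enough to scramble a ranking of lines. They do cancel in the knockdown-to-scrambled ratio, because both cultures come from the same selected population and both receive lentivirus.

Signal independent of p53 does not cancel in that ratio. Basal transcription, or p63 and p73 acting at the response elements, sets a floor. To hide the knockdown, that floor would have to dominate the signal, which is unlikely with active p53 driving 14 sites. Leftover luciferase is also a small concern, since its half-life of a few hours is short compared with four days.

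The six wild-type lines should therefore show substantial luciferase with scrambled RNA and a marked fall, probably severalfold, after knockdown, though not necessarily exactly 90%. The four mutant lines should generally read low and change little, despite clear loss of p53 on the immunoblot. The fall within each line is the dependable indicator of p53 activity.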